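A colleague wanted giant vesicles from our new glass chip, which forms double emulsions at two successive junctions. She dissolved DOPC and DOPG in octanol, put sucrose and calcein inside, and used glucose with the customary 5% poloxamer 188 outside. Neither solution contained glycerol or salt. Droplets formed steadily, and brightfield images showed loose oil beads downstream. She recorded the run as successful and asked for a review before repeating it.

Loose oil proves little, since burst vesicles leave it too. Without glycerol, 5% poloxamer can rupture them as the octanol withdraws. Some labs lose nearly everything while others routinely succeed, for unknown reasons. She should add a fluorescent membrane label and count calcein-filled vesicles in a small batch. If they are bursting, she should try 0.1% w/v poloxamer outside. Should oil then stay attached, her options are confined flow slowed to about 1 mm/s, more lipid, more negative charge, or one minute at 2,000 × g. These remedies come from one setup.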